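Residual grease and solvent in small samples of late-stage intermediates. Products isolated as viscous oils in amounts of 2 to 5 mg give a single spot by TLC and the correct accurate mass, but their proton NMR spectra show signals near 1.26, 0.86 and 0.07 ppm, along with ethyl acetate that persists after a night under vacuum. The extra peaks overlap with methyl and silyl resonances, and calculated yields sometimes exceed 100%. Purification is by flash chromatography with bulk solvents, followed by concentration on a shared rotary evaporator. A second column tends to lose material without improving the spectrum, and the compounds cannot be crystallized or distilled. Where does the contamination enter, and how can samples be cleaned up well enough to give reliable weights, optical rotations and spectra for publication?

The peaks at 1.26 and 0.86 ppm are hydrocarbon grease, most likely from bulk hexanes, so every column adds more. The 0.07 peak is silicone from joints, septa or the shared evaporator. Ethyl acetate is simply trapped in the oil.

To locate the source, run NMR blanks on your deuterated solvent, a column's worth of evaporated eluent, and clean solvent concentrated on the shared evaporator. Then clean up as follows:

- Use distilled solvents, rinsed glassware, PTFE-lined caps and your own bump trap. Avoid Parafilm and plastic.
- Load onto 2 to 3 cm of prewashed silica in a pipette. Flush with five to ten column volumes of pentane, then elute with pentane and ether. Keep everything until checked, because silicone can trail.
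- For sufficiently polar compounds, dissolve in acetonitrile and wash with pentane. Heavily silylated compounds may follow the grease.
- Evaporate three times from a little dichloromethane to chase ethyl acetate, then pump as a thin film to constant weight.

Weigh in a small vial on a balance reading to 0.01 mg or better, and remeasure rotations, since 0.3 mg of grease in 3 mg makes the value 10% low. If contamination persists, use HPLC, and establish the true amount by quantitative NMR on a signal clear of the overlap.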